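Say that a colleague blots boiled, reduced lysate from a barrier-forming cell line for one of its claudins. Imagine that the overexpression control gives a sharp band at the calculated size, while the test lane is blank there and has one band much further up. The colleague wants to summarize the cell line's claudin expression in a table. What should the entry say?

Two different states can generate this image. In one, the cells lack the claudin and the antibody binds an unrelated large protein. In the other, the cells make the claudin and it migrates slowly, as an endogenous claudin can despite boiling and reduction. The overexpression lane looks the same in both cases, so it cannot justify writing "absent."

The two states do predict different responses to silencing. An unrelated band should persist, whereas a claudin-dependent band should fade. That difference gives the test.

Make separate cultures with two independent shRNAs and a non-silencing control, equally confluent and differentiated. Blot boiled and 37 °C portions of each side by side, and view the uncut membrane across approximately 15 to 250 kDa. Accept a band if both shRNAs diminish it. If its high position requires boiling, suspect aggregation and omit that step. If no band responds, measure knockdown by qPCR.

Until then, enter the upper band as an unconfirmed candidate. If it passes, enter it as knockdown-sensitive, with its apparent mass and preparation.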